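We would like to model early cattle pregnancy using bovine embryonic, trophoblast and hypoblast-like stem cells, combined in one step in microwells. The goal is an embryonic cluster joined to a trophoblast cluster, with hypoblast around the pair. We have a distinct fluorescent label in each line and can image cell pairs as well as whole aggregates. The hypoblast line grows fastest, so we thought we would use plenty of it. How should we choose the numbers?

Find out whether hypoblast competes with trophoblast before using it generously. Mouse extraembryonic endoderm holds embryonic cells more tightly than trophoblast does. At about five cells per microwell it leaves space for trophoblast, but at about ten it can engulf the embryonic cluster alone. Numbers can therefore alter the architecture without any change in stickiness. The mouse evidence is slim and labs disagree, so you need to test this in cattle cells.

1. Make all three kinds of mixed doublet and measure contact angles after an hour. Take a wider angle as a sign of a stronger bond, and measure many pairs because they vary.

2. Compare the contact you need, embryonic–trophoblast, with its rival, embryonic–hypoblast. If the rival is stronger, hypoblast must stay too scarce to cover the embryonic cluster while the cells sort. If the order is reversed, the mouse guidance may not apply.

3. Borrow six embryonic and fourteen trophoblast cells per microwell as a provisional base. Change only hypoblast, trying two, four, six, ten and fourteen. The limit probably depends on embryonic surface area, so repeat the series if that cluster's cell number or cell size changes.

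4. Image all three labels on day 1. Accept a partial hypoblast patch on the embryonic cluster, and flag complete enclosure as likely excess. Mouse cells have mostly settled by then and are unlikely to recover from exclusion. Follow some wells to learn whether your timing is similar.

5. On day 3, score two things separately: whether the clusters touch directly, and whether hypoblast encloses both. A smooth layer with trophoblast stranded outside is a failure. Note fragmented clusters as a different problem.

6. Select the input that most often satisfies both criteria. Judge this across many microwells, since chance differences in loading produce a mixture of forms under any condition.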